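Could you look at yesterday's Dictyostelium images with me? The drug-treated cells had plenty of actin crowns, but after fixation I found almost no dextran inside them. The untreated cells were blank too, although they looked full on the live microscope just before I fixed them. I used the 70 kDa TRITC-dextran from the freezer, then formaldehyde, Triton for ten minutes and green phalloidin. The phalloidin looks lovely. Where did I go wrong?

Most likely the dextran washed out during fixation and permeabilization. Ordinary TRITC-dextran lacks the amines formaldehyde needs to anchor it, so it escapes once Triton opens the membranes. Your untreated cells were full while alive, which puts the loss after uptake and means yesterday's images can't tell you whether the drug affected it.

Check the tube for "lysine-fixable". If that is missing, buy the fixable version, pulse at about 0.5 to 1 mg/mL, rinse briefly in cold buffer and fix straight away in 4% formaldehyde for 20 minutes. If yours is already fixable, suspect weak fixation or excessive extraction. Use fresh fixative and cut the Triton to 0.1% for one or two minutes, or try omitting it, as phalloidin often enters fixed cells adequately. A slow wash is a less likely cause, but live Dictyostelium start expelling dextran within about an hour.

To find the step responsible, image one untreated dish live, after fixation and after Triton, keeping the settings identical. That also shows whether your microscope settings differed between sessions.

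Meanwhile, your current dextran is fine for measuring uptake live or by flow cytometry, with phalloidin on a parallel coverslip. Do include the treated cells, because plentiful crowns can also mean that cups are failing to close.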